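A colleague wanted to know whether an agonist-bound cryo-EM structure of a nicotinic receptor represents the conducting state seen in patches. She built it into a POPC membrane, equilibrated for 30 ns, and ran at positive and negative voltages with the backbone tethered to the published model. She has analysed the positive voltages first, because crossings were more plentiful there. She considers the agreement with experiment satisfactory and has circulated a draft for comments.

Outward agreement cannot settle this question. The tethers also fix the extracellular domain, whose side openings may be too tight to supply the pore with cations. Inward conductance can then be several times too low while outward conductance looks correct.

She should release the backbone gradually and run about four 1 µs trajectories at zero voltage, with only weak restraints keeping the agonist bound. Relaxation can take half a microsecond or more. Once domain RMSDs, pore hydration and the radii of the pore and entrances level off, she should select at least two hydrated, open snapshots with representative side openings, before calculating their currents.

Each backbone should then be restrained to its snapshot at 5 kcal/mol/Å² for at least three 150 ns runs at each of 0, ±100 and ±250 mV. Her existing setup becomes the control. The draft should compare inward slope, outward slope and their ratio with the patch data.

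Support for this correction is narrow, and outward conductance may become too high, so she should report every selected snapshot.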